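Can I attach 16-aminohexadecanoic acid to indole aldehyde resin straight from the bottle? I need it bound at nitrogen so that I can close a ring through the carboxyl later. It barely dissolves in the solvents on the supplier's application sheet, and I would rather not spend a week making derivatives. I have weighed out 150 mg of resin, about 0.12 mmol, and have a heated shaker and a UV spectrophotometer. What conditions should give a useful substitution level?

Yes, you can do a direct reductive amination in acetic acid/methanol (3:2). The acid gets your compound into solution, and with excess amino acid the reaction proceeds despite protonation.

The choice to get right is the drying agent. **Use lots of 3 Å molecular sieves, and separate them before reduction.** Trimethyl orthoformate looks more appropriate for an acidic mixture, but expect only about a third as much substitution with it.

1. Make a clear solution of 2.4 mmol of amino acid in 7.5 mL of glacial acetic acid.
2. Combine it with your resin, 5 mL of anhydrous methanol and 5 g of pelleted sieves in a 50 mL polypropylene tube. Agitate horizontally for 18 hours at 37 °C.
3. Transfer the suspended resin, leaving the pellets behind. Cycle the supernatant back over them to retrieve trapped resin.
4. To the suspension, add 3.6 mmol of NaBH3CN in 2.5 mL of anhydrous methanol. Give it 18 hours of stirring at room temperature. It releases hydrogen and potentially HCN, so vent it in a fume hood and handle the liquids as cyanide waste.
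5. Filter, rinse with methanol until dust-free, and dry until the weight stops changing.
6. Swell in DMF, then treat with 0.36 mmol of Fmoc-OSu and 1.08 mmol of DIPEA for 2 hours. Wash successively with DMF, methanol and lots of dichloromethane.
7. Apply 0.24 mmol of trityl chloride and 1.2 mmol of DIPEA in dichloromethane for 18 hours, then wash and dry.
8. Deprotect a weighed portion with piperidine and measure A at 301 nm (1 cm cuvette). Substitution in mmol/g is A × mL of solution × dilution factor / (7.8 × mg of sample).
9. Ahead of cyclization, strip the trityl with acetic acid/methanol/triisopropylsilane (80:15:5) for an hour.

Evidence for the size of the sieve benefit is sparse, and it may differ at your chain length. Running step 8 on small batches made with each drying agent will tell you.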